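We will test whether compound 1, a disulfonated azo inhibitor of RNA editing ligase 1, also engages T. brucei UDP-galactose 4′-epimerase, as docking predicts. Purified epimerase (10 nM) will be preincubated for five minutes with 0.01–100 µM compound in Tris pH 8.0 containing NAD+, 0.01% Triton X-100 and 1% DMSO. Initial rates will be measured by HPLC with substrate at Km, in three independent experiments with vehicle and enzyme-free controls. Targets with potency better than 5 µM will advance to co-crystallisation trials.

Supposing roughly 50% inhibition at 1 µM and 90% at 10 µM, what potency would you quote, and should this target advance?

The first check is whether the two readings describe the same curve. For simple one-site inhibition, fractional inhibition equals [I]/([I] + IC50). An IC50 of 1 µM predicts 50% at 1 µM and 91% at 10 µM, so the readings fit a Hill slope close to one. The enzyme, at 10 nM, is a hundredfold below that midpoint, so depletion of free inhibitor is negligible.

The main concern with a flat aromatic dye is that it could form aggregates that inhibit nonspecifically and imitate binding. To change the decision, these would have to account for most of the inhibition at low micromolar concentrations. That is unlikely here. Two sulfonate charges favour dissolution at pH 8.0, and 0.01% Triton X-100 is a standard means of suppressing colloidal inhibition. Aggregators also often give steep curves, whereas this one has the ordinary shape, although slope alone would not be proof. The compound's colour is similarly unlikely to mislead, because HPLC separates the analytes before detection and the enzyme-free controls would expose an overlapping peak.

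Converting the result to a binding constant requires more care. If the compound competes with the UDP-sugar, substrate at Km gives Ki = IC50/2, or roughly 0.5 µM. If inhibition is purely noncompetitive, Ki is about 1 µM, and competition with NAD+ would make the conversion depend on cofactor concentration and exchange. These measurements do not distinguish the mechanisms, but none of them would put the measured potency outside the cutoff.

The potency to quote is an IC50 of about 1 µM under the stated conditions, refined by fitting the full concentration series. That is roughly fivefold better than the 5 µM threshold, so the epimerase should advance to co-crystallisation trials, which can test whether the compound occupies the docked site.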